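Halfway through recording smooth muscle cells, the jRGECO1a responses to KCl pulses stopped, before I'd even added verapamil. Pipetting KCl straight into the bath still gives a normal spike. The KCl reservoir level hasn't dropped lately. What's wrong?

Your KCl line has most likely stopped flowing. The reservoir isn't draining, and the normal spike with pipetted KCl shows that the cells, indicator and imaging are fine.

An air lock is my first bet for a sudden stop, since solutions release gas as they warm. Next comes a valve that isn't opening, or tubing stuck shut in a pinch valve, followed by a kink or salt blockage at the tip. Also check that a capped reservoir is vented or, if you use a pump, that its tubing is properly clamped.

Move the outlet to a waste beaker and open the KCl channel manually. If it flows, check the trigger cable and protocol. If it doesn't, listen for the valve click, then push solution through gently with a syringe. Bubbles followed by steady flow point to an air lock. For firm resistance, disconnect sections from the tip backwards until flow returns, then rinse the blocked part with warm distilled water or move fresh tubing into the pinch valve. If the valve is dead, switch to a spare channel.

Before adding verapamil, confirm the flow rate and tip position, and get two or three matching KCl responses. Prime the drug line too, and verify flow during treatment, because failed delivery looks just like channel block. You can also finish today with manual bath exchanges, provided you do the control and drug pulses the same way.

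Next time, warm the solutions before priming, and flush the lines with distilled water afterwards.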